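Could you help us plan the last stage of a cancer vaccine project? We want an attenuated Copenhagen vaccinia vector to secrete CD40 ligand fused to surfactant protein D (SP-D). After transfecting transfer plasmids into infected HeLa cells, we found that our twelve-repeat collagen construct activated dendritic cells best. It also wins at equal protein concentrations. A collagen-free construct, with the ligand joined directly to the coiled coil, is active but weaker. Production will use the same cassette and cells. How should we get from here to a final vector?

Plan on making at least two viruses, one of them collagen-free, and postpone the choice until you can compare what they secrete.

Supernatant activity is approximately protein concentration × activity per unit protein. Your equal-concentration test addresses the second term. The first can change when the cassette enters the genome, where collagen-containing SP-D fusions may express badly enough to reverse the ranking. Keeping the cassette and cells constant does not prevent this. The mechanism is unknown and the evidence is slim, but your system is the kind in which it can occur.

1. Complete the panel. Test several collagen lengths, including zero, with and without a flexible linker between the coiled coil and ligand. A linker may well improve your collagen-free construct. Preserve the N-terminal peptide and coiled coil for oligomerisation, and freeze samples of every supernatant.
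2. Select two or three active designs that differ structurally. Reserve a place for the best collagen-free one even if it ranks lower, since a backup containing collagen could share the winner's weakness.
3. Start all the recombinants together, as early as possible.
4. Verify their sequences and titre the stocks. Infect HeLa cells in parallel, using equal multiplicities and a common harvest time, and repeat on separate days.
5. Serially dilute these supernatants and the frozen screening samples in the same assay. Record the dilution factor giving a set response below the plateau. For each setting, calculate R = collagen design's score ÷ collagen-free design's score. If R moves from above one to below one, the ranking has reversed.
6. Probe a reducing blot of the supernatants for a shared CD40 ligand epitope. Little protein indicates poor yield, while ample protein with weak activity suggests poor function or assembly. Non-reducing blots detect only disulfide-linked multimers, so they cannot settle assembly.
7. Advance the recombinant with the highest reproducible activity per volume, after confirming that it grows as well as the empty vector.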